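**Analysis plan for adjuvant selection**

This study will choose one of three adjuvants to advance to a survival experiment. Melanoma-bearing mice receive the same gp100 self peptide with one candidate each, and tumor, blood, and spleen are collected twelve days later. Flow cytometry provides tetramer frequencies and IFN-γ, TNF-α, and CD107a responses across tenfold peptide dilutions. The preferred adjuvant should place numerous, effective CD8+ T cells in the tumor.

**Excluded endpoint.** Candidates will not be ranked by IFN-γ-positive cells per tetramer-positive cell. Early after vaccination, low-avidity tumor cells can go unstained while still responding at high peptide doses. That score could therefore reward the adjuvant whose cells recognize antigen worst.

**Abundance.** We will report both background-corrected frequencies, with CD3-low and CD8-low events included. For each animal and tissue, tetramer frequency will be divided by top-dose IFN-γ frequency. Arms with tumor values below one and blood values near one will be flagged for probable undercounting. Because the generality of this effect is unknown, we will estimate it within each arm and apply no correction.

**Quality.** Each titration will be normalized to its own top dose and inspected for a plateau. Depressed intermediate responses will indicate lower avidity. IFN-γ intensity, TNF-α coproduction, and degranulation among responders will be compared with spleen, since blood may also be affected.

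**Decision.** We will favor the candidate with the best-preserved quality at comparable abundance. If the assays rank abundance differently, that ranking will be reported as unresolved.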